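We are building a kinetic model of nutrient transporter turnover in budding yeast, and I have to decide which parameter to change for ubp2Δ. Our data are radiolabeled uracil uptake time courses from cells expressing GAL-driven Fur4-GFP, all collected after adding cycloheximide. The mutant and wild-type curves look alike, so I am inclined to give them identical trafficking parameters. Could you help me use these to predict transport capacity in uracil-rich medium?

Your curves constrain internalization, but they cannot supply a recycling parameter. Cycloheximide prevents detectable return of Fur4 to the surface, so strains that differ in recycling can give the same curve. Cells lacking Ubp2 clear Fur4 normally in the drug and late in uracil. Identical parameters would therefore underestimate the mutant's remaining transport capacity.

1. Verify the block before setting recycling to zero for your existing data. Induce Fur4-GFP in vps37Δ cells for about 90 minutes in galactose, chase for 20 minutes in glucose, and withdraw carbon for roughly an hour to empty the surface. You need this ESCRT mutant because wild type degrades the internalized protein.
2. Refeed half with glucose and half with glucose plus 0.1 mg/ml cycloheximide. Image and assay at about 3, 10, 30 and 60 minutes, reporting 100 × uptake / pre-starvation uptake. Expect recovery only where the drug is absent.
3. Collect the missing condition, which matters most for your prediction. Induce and repress wild type and ubp2Δ as above, without starving them. Add 40 µg/ml uracil to one portion and cycloheximide to another, and follow fluorescence and uptake for up to two hours. Wash away unlabeled uracil before assaying.
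4. Fit ln(percent initial uptake) against time for the cycloheximide portions. The negative of each slope estimates that strain's internalization rate. A smaller rate in the mutant would call for a change to the entry parameter.
5. If those rates agree and the mutant clears late in uracil, let its recycled fraction differ, and fit that to the drug-free curves. Faulty sorting at the multivesicular body is a plausible basis.
6. Support that choice by checking that surface Fur4 is ubiquitinated normally and that deleting UBP2 does not increase an ESCRT mutant's 5-fluorouracil sensitivity.

The two triggers need not produce the same absolute entry rate, so avoid copying that number between conditions. Allow for a small internalization difference that the slopes could miss, and test the block afresh for any other transporter in the model.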